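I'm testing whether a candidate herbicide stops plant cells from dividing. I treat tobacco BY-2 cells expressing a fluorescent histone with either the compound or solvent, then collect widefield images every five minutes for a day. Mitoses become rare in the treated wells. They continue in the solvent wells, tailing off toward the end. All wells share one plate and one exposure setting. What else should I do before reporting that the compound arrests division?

Repeat both treatments on a duplicate plate that is never filmed. The compound might absorb excitation light or weaken the cells' defenses against it, so equal exposure need not mean equal damage. The fading activity in your solvent wells makes this check more pressing.

Seed both plates from one culture, fix them together, and measure the increase in cell number over a starting sample. Compare the solvent-minus-compound difference between plates across several cultures. A difference on the unfilmed plate supports inhibition by the compound itself. If you can exclude a meaningful difference there, report an imaging-dependent arrest.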